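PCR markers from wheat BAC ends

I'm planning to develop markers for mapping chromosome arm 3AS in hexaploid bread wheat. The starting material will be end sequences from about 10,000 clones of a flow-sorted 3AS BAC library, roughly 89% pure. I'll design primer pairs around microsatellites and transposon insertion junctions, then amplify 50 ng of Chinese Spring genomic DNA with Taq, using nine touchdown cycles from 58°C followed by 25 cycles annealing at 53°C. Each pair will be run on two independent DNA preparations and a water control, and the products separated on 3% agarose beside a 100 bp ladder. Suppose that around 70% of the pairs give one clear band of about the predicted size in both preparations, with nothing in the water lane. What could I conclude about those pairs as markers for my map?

Each sequence begins in a sorted library, of which roughly 11% comes from elsewhere in the genome. About one pair in nine may therefore target another chromosome from the outset. Those pairs will amplify Chinese Spring just as well as the rest, so a clean band does not remove them.

The primers then meet the whole hexaploid genome, including the related arms 3BS and 3DS and abundant dispersed repeats. Microsatellite flanks can be conserved between subgenomes or lie within repeats, and final annealing at 53°C tolerates some mismatches. Insertion junctions are more often unique, but shared or misidentified junctions can still amplify elsewhere. For this risk to be negligible, nearly every pair would have to discriminate among these templates. In wheat, a substantial minority or more is likely to fail, particularly among the microsatellites.

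On the gel, products from different loci merge if their lengths are similar. Even 3% agarose will not reliably separate differences of a few base pairs, so one band may contain two or three loci. The second DNA preparation contains the same loci and reproduces the same mixture, while the water lane checks only for contamination and primer artefacts. Finally, a single cultivar reveals nothing about whether the product will segregate in a cross.

The 70% are therefore reproducibly amplifying candidates, and the fraction that are usable 3AS markers will be lower, probably considerably. Each should be tested on Chinese Spring nullisomic 3A-tetrasomic lines and ditelosomic 3AL, which lacks 3AS. A specific band should vanish in those lines and persist in ditelosomic 3AS. Pairs that still amplify need finer separation, redesign or rejection. The survivors can then be placed with deletion lines or, for a genetic map, screened for polymorphism between the parents.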